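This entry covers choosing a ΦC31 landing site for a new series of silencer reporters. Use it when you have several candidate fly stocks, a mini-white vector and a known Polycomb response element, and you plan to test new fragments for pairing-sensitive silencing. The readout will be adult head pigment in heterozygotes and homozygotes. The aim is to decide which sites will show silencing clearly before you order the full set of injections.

1. Integrate the empty reporter at every candidate site. At some sites, mini-white alone gives homozygotes several times to roughly ten times the pigment of heterozygotes, so expecting a doubling can make a useful site look unresponsive. This occurs in adult eyes at several intergenic sites with a split mini-white joined on integration. Its extent with other designs is not established, so use your own vector as the control.

2. Integrate the known element at those same sites. An element can score high in one location and near 1 in another, so each site needs its own comparison.

3. Collect heterozygotes and homozygotes of both lines, matched for age and sex because both affect pigment. Prepare replicate extracts of 30 to 50 heads from five-day-old adults, and subtract background.

4. Examine the empty reporter first. A rise clearly above twofold across replicates rules out doubling as the baseline for that site.

5. Calculate (element heterozygote/element homozygote) ÷ (empty heterozygote/empty homozygote) within each site. This allows for the reporter's own rise. Scores near 1 indicate little or no pairing-sensitive silencing, and larger scores are read as silencing. If the control rose sixfold and the element line 2.4-fold, the score would be 2.5, despite the darker homozygotes.

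6. Record the four pigment values with every score, since a shift in heterozygotes also changes the result.

You may wonder why an empty reporter would more than double. Activation through pairing is one possibility, and a nonlinear relation between expression and pigment is another. The latter would let repression unrelated to pairing score above 1, so the score alone is not proof of a pairing mechanism. You do not have to settle the cause to choose your controls or sites.

Select sites where the known element scores reproducibly high, and keep each site's empty reporter as a permanent member of the series.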